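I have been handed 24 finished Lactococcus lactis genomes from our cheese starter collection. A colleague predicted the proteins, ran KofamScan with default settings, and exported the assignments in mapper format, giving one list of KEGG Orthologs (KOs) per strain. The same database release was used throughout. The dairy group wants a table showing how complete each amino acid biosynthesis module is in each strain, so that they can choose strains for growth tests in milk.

Do these lists need cleaning first? Some KOfam profiles are built from so few sequences that they have no bit score threshold. MicrobeAnnotator v2.05 accepts any match to those, however weak, and the false KOs make modules look fuller than they are. With its output, I would have to remove or rescore those calls before counting anything.

These lists came from KofamScan at its defaults, though. It makes no assignments from profiles without thresholds, and the mapper export contains only accepted calls. Every KO in my files has already passed a cutoff, so there is nothing to remove.

Strict cutoffs can also miss divergent homologs, but that matters most in poorly studied families, and L. lactis is very well represented in the references.

I will calculate completeness directly from the lists as delivered. For each module, I will divide the satisfied steps by the required steps, allowing for alternative enzymes. The dairy group will get a table of strains by modules, with the missing steps and the database release noted.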